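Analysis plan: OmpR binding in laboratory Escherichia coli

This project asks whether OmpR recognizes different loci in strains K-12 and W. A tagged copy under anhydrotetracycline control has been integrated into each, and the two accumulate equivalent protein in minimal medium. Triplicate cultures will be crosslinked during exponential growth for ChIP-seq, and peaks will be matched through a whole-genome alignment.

Sample each strain at both 50 and 200 ng/ml anhydrotetracycline, pairing every condition with a Phos-tag measurement. Equivalent accumulation does not ensure comparable lists, because the proportion phosphorylated may vary some fivefold, leaving sites undetected on either side.

Apply one set of cutoffs, and classify loci detected in both strains, regardless of dose, as common. Instead of counting peaks to judge activity, plot locus-level enrichment in separate promoter and non-promoter panels labeled with dose and phosphorylation. Published experience is mixed, so confirm OmpR's dependence by deleting envZ from the more phosphorylated strain and remapping.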